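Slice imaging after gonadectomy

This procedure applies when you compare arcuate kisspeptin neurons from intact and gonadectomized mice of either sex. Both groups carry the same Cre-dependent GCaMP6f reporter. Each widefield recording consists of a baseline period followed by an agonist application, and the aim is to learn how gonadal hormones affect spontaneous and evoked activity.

A rushed comparison can understate responses after gonadectomy because the camera has clipped them.

1. Pilot both groups with your strongest stimulus. Limited evidence indicates that gonadectomized tissue can rest severalfold brighter, despite a constitutive promoter, apparently similar indicator protein and no extra baseline events.
2. Inspect raw peak frames, because normalization can disguise saturation.
3. If no setting suits both groups, fix exposure and gain and match baselines by adjusting illumination. Dimming everything could bury intact signals in noise.
4. Log delivered power, because matching conceals the brightness difference.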